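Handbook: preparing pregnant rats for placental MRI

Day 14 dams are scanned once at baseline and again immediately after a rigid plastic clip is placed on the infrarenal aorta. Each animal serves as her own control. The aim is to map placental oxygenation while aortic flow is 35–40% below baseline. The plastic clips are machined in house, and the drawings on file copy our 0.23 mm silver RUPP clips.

1. Machine the first clips near 0.43 mm, because 0.23 mm initially blocks roughly 85% of aortic flow.
2. Test them in pilot dams outside the scanner, since this older estimate may not suit plastic clips.
3. Record with a distal transit-time probe for ten minutes before clipping and five after. Keep anesthesia constant to isolate the clip's effect.
4. Calculate 100 × (1 − flow after / flow before) per dam, because baselines differ.
5. Widen above 40% and narrow below 35%, making small changes because flow varies nonlinearly with gap.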